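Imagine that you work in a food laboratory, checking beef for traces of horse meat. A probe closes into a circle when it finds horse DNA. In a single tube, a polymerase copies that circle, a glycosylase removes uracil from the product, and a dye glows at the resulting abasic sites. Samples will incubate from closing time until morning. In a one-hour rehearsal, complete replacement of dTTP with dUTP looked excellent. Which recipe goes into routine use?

Most of you would keep the rehearsal recipe. But these fluorescence curves can cross. Plenty of dUTP puts a tube ahead for something like 100 minutes, whereas by morning you should expect a tube with less than about 2% to be brighter. Your rehearsal ended before the lead changed hands.

Why would that happen? Probably because tightly packed dyes quench their neighbors and loosen the duplex they need, although that has not been proved.

So begin with the clock. If the technician reads at sixteen hours, you optimize at sixteen hours. Hold the sum of dUTP and dTTP steady, and make dUTP 0, 0.5, 1, 2, 10 and 100% of it. Record all night, subtract the tube without dUTP, and rank the morning values. Should the smallest nonzero fraction win, try smaller ones. Then repeat the best with those on either side.

I would bet on about 1%, but this behavior is not established across probes and dyes. Your overnight curves will tell you whether it holds for yours.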